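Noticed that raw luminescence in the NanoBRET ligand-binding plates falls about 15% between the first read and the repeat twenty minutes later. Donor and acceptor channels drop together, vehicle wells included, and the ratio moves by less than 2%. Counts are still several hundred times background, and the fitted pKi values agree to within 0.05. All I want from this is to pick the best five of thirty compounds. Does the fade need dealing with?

No, you can leave it alone and pick your five. A 15% fall over twenty minutes is ordinary NanoLuc signal decay as the furimazine is consumed and breaks down. It affects both channels proportionally, so the ratio cancels it, and you have plenty of signal left. The matching pKi values also suggest that binding was close enough to equilibrium at the first read.

Use the same read for every compound, and the first will do. On future plates, keep the interval between adding substrate and reading roughly constant, with vehicle and nonspecific-binding controls on each. If you're running a stack, add substrate to each plate as its turn approaches.

When you make the cut, remember that two reads of one plate will agree more closely than independent experiments. If the fifth and sixth compounds are within about 0.2 log units, treat them as tied and choose on solubility or chemical diversity, or take both forward.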